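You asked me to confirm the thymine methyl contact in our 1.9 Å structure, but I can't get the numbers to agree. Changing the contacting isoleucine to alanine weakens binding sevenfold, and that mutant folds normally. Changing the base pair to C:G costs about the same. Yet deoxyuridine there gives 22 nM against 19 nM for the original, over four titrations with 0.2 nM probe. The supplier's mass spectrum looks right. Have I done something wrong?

Nothing here suggests a mistake. Your probe is well below the Kd, the mass checks out, and 22 versus 19 nM is effectively no change. The methyl may contribute little, but removing it can also let the protein distort the DNA and possibly recover the lost energy elsewhere.

The results are compatible because they test different things:

1. Deoxyuridine replaces only the methyl with hydrogen. The difference, under 0.1 kcal/mol, measures the methyl's contribution only if the complex otherwise stays the same.
2. Isoleucine to alanine removes three carbons and costs about 1.2 kcal/mol. Even in a folded protein, that can disrupt other DNA contacts or the positioning of neighboring residues.
3. C:G changes both bases, including their hydrogen bonding groups and stacking, so its similar cost is suggestive but may be coincidental.

I'd next compare 5-methyl-C:G with C:G. Then footprint the T, dU and methyl-C duplexes (about 60 bp) with DNase I, both free and saturated with protein. Rescue by methyl-C with a normal footprint supports methyl recognition. A dU pattern that differs only when bound means its Kd describes a different complex. No rescue and matching footprints favor a contact worth little energy, though DNase I can miss rearrangements.

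Also look in the structure for everything within about 4 Å of that isoleucine, and for contacts to the partner adenine. You could titrate the alanine mutant against T and dU side by side too. A sevenfold penalty on both would suggest that the isoleucine does more than touch the methyl.

You can already report, with both Kd values and their errors, that the contact is present in the structure and dU has no measurable net effect on affinity. Leave the contact's energetic contribution open for now.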